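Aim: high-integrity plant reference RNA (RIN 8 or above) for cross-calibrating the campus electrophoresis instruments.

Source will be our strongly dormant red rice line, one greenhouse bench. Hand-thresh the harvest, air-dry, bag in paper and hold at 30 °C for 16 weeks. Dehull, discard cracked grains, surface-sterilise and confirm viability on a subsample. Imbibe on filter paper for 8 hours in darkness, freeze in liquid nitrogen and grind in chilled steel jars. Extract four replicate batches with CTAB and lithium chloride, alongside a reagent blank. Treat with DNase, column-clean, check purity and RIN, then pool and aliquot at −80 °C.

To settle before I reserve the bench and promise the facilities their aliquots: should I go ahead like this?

Sixteen weeks at 30 °C is a sensible way to release dormancy in red rice, but the product here is intact RNA, and nothing in the extraction requires germination. Dormant grains still take up water and resume metabolism. Meanwhile, RNA in warm, dry seed can accumulate oxidative breaks without being replaced, and paper bags let moisture follow the surrounding air. Eight hours of imbibition may be too short to renew much of the ribosomal RNA on which RIN depends.

The viability check offers limited reassurance. It shows that an embryo can recover, which is possible despite partly fragmented RNA. It also assesses different material from that being extracted, since whole grains include starchy endosperm, which dies during maturation and cannot renew its residual RNA. All four batches would share these defects, so they could agree closely and still miss RIN 8. The final check would reveal this only after months of work.

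The remaining steps are less worrying. CTAB, lithium chloride and column cleaning suit a sample rich in starch and pericarp polyphenols, while frozen grinding limits RNase activity. Plastid ribosomal peaks can distort RIN in green tissue, but should be minor in these grains. A single bench is no drawback, because every instrument receives the same pool. However, identical aliquots would not make partial degradation harmless, as different instruments' algorithms can score the same smear differently.

There is a credible risk of missing the integrity target, although confidence that the storage alone would cause failure is only moderate. Reserve the bench with two changes. Omit the warm hold and process freshly dried grain, accepting that it will be viable but dormant. Also take a small sample of the earliest ripe grain through the complete extraction, and promise aliquots only once it comfortably clears RIN 8, which will show whether whole grains are an adequate source.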